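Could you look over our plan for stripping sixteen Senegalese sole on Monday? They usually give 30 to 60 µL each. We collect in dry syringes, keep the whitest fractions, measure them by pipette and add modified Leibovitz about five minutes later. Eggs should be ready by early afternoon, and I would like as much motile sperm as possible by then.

Put the Leibovitz in the syringe before touching the fish. Even white sole milt usually carries urine, which appears to activate sperm early, so your five minutes cost motility and storage life, while sorting discards usable cells.

Load 120 µL right to the tip. Draw in each drop as it emerges, including those containing urine, and mix gently. Afterwards, subtract 120 µL from the total to find the milt volume, and bring the extender up to four times that. Refrigerate at 4°C and retest before fertilising, because motility still declines within hours.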